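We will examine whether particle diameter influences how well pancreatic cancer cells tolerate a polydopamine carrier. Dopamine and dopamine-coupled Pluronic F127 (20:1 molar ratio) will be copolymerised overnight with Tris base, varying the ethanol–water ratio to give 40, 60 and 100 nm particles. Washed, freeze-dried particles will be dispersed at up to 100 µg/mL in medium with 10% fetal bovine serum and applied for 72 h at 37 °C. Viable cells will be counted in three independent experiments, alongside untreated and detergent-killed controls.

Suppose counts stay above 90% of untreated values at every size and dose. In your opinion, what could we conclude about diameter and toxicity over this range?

Counting viable cells suits this material, since dark polydopamine can interfere with colorimetric assays. A 72 h exposure also allows both cell death and slowed growth to appear, and the detergent control confirms that killing is detectable.

One might ask whether salts and serum change the sizes that the cells encounter. To conceal a toxic diameter, they would have to clump the particles so thoroughly that little of that size remained. That is unlikely here, because covalently incorporated F127 provides a hydrated poly(ethylene oxide) layer that resists salt-induced aggregation and limits protein adsorption. Any thin protein coat would form on all three preparations, leaving their 2.5-fold span in diameter largely intact, and is a normal part of exposure in serum.

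The result therefore supports the straightforward conclusion. These pancreatic cancer cells tolerate 40, 60 and 100 nm carriers at up to 100 µg/mL for 72 h, with no appreciable effect of diameter on toxicity over that range. Size can be chosen on other grounds, such as drug loading or uptake.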